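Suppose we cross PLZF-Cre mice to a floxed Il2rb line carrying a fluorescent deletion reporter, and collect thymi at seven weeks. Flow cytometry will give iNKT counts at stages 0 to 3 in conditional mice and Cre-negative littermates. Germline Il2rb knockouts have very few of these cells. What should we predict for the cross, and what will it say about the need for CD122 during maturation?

Predict normal counts, and measure CD122 at every stage before interpreting them. In this cross, deletion is rare at stage 0 and climbs afterward without reaching every mature cell. Even deleted mature cells keep some receptor, so a prediction borrowed from the germline knockout assumes a loss that has not occurred.

To find the actual loss, consider how the signal arises. Fluorescence F is background B plus a term proportional to surface protein P:

F = B + kP.

With identical staining and settings, k is shared between samples. Subtract B, obtained from a background control, and divide to cancel k:

Residual protein = (F of deleted cells − B) / (F of Cre-negative cells − B).

Take both intensities from the same stage, because normal CD122 expression changes with maturation. Record the reporter-positive fraction at each stage too, since the ratio describes only cells that have deleted.

Late deletion and leftover receptor probably explain the normal counts. Conclude that the cells tolerate the reduction you measure, and try CD4-Cre, with the same staining, to pursue the requirement itself.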